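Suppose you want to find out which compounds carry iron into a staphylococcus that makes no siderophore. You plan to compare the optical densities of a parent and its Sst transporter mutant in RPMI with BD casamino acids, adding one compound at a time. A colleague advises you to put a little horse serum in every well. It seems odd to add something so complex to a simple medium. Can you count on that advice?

Yes, you can, and here is what it achieves. Without serum, at ordinary RPMI pH, siderophore-null *S. lugdunensis* and *S. aureus* obtain iron through Sst before you add anything. The parent grows and the mutant often doesn't, so you can miss a compound's benefit or credit it with a gap that was there all along.

Serum withholds iron and suppresses that background. Give *S. lugdunensis* 0.05% heat-inactivated horse serum and neither strain grows on its own. Add 50 µM norepinephrine and only the parent recovers. For siderophore-null *S. aureus*, one recipe is 0.2% serum with 200 µM norepinephrine.

You do have to fit the dose to your organism and your lot of casamino acids. Take washed cells and titrate the serum until you see three things together: no growth without ligand, growth of both strains with excess iron, and rescue of the parent alone by norepinephrine. Then stay with that lot, screen at that dose, and judge each compound by how far it lifts each strain above its own no-ligand OD.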